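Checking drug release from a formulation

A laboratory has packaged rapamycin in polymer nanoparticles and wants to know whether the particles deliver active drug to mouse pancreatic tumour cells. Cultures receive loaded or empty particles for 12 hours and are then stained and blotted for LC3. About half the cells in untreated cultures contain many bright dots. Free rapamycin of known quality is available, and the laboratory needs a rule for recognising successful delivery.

Autophagy both makes and destroys LC3-II, so its steady level is roughly the formation rate divided by the clearance rate constant. In cells already rich in autophagosomes, an mTOR inhibitor may accelerate clearance more than formation. Demanding a rise could therefore condemn particles that work.

First establish which way free rapamycin moves the signal at the intended dose and time, holding medium and subconfluent density constant. This step is essential because the evidence for a fall comes from one renal line at a high dose. Use at least three independent runs to set a range of treated-to-control ratios.

Then test loaded and empty particles, each with and without chloroquine. Record LC3-II relative to actin and the percentage of at least 200 cells with more than 20 puncta. Monitor viability throughout.

If free drug lowers LC3, delivery is supported when both measures fall within its range, chloroquine prevents the fall, and phospho-S6 disappears in chloroquine-free wells. Discard any run in which free drug fails or chloroquine causes no accumulation in controls.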